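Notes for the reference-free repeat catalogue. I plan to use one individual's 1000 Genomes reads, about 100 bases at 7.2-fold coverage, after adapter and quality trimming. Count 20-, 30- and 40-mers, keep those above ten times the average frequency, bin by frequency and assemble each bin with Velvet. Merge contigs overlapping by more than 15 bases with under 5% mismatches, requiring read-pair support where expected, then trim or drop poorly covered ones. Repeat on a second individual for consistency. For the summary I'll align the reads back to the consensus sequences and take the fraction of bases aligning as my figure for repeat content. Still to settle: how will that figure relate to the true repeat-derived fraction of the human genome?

Your figure will measure sequence that still closely resembles an abundant consensus, whereas much of the repeat-derived genome consists of old insertions that have been mutating independently for tens of millions of years or more.

The first loss comes at k-mer selection. Your threshold requires roughly ten or more exact genomic copies of a word. At 10% divergence from the consensus, about 12% of 20-mers remain intact, which is plenty for Alu with its million copies. At 30% divergence, fewer than one in a thousand 20-mers survive, and fewer than one in a million 40-mers. Young L1, Alu, SVA and major satellites should come through, but most L2 and MIR, along with many old L1, DNA transposon and LTR families, will give scattered fragments or nothing. Low-copy segmental duplications will also mostly fall below the threshold.

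Aligning back recovers some copies that contributed no frequent k-mers, but it cannot recover families absent from the catalogue, and ordinary read aligners lose most 100-base reads that are 20 to 30% divergent. These losses involve a large share of all repeat sequence. Mitochondrial reads and other high-copy extras push the other way, but probably by around a percentage point or less.

The second individual won't reveal the shortfall, because both people carry essentially the same ancient repeats and the method will miss them in both. Indeed, a genome with those old repeats replaced by unique sequence would give you almost the same answer.

Expect a substantial underestimate, as a rough guess 15 to 30% depending on alignment settings, against about half the genome by conventional annotation, which itself misses the most decayed copies. Report it as the fraction of bases matching high-copy, low-divergence repeats. To size the gap, run reads simulated from an annotated human reference through the pipeline and tabulate recovery by family and divergence.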